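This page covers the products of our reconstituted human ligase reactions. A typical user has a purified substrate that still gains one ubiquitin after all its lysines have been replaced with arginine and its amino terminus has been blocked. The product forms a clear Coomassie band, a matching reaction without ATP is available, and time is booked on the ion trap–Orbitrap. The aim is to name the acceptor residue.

With no free amine available, the likely bond is a cysteine thioester or a serine or threonine ester. Routine LC-MS/MS is still worthwhile, because identification needs only a surviving fraction.

1. Charge wild-type E2 and its active-site serine mutant using E1, ubiquitin and magnesium ATP (30 minutes, 37 °C, pH 7.5). Carry both through every step, since recovery is poorly documented.
2. Exclude thiol reductants, which break thioesters, and iodoacetamide, which creates false diglycine matches.
3. Dissolve scarce material in SDS at room temperature. Abundant conjugates can remain identifiable after boiling, but heat can detach ubiquitin.
4. Digest excised bands overnight with trypsin in 50 mM ammonium bicarbonate, then extract with 50% acetonitrile and 5% formic acid. Enough of either linkage can persist.
5. Allow +114.0429 Da on cysteine, serine, threonine and lysine. To avoid misassignment, require accurate mass, localising fragments and a blank no-ATP control.
6. If only the standards succeed, consider Arg-C Ultra plus Lys-C (3 hours, pH 5, 37 °C), because overnight alkaline digestion may have removed your site. This is unproven for diglycine, so compare both digests on the standards.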